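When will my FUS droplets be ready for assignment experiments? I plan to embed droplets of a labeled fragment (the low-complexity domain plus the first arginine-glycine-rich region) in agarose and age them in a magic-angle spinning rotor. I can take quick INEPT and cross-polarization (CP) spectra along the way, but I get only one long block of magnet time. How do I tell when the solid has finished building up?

Droplets of this fragment can give stronger, sharper INEPT peaks after weeks than when fresh, despite accumulating solid. CP detects that solid within hours of packing and spinning, and INEPT can go on climbing once CP is flat. If you wait for the mobile signal to fade, you could pass over a usable sample. Not every lab sees the same behavior, so find out what your rotor does.

Record both spectra when fresh, at two days, at five weeks and at about ten weeks. Keep the settings identical, include an intensity reference, and weigh the rotor to catch drying. Plot each signal's integrals on its own curve. Allow roughly 10% between sessions for CP, and estimate your own error for INEPT.

If INEPT grows beyond that error, run the rotor contents on a peptide-resolving gel after your final experiment, beside an aliquot frozen at the start. New fragments would mean that degradation may be involved.

Book your long block once successive late CP integrals agree within error, however bright INEPT looks.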